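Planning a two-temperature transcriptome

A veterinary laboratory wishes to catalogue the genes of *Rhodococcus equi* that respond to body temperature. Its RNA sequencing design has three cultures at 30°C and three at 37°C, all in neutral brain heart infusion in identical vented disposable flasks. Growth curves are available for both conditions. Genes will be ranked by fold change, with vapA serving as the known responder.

Identical vessels do not ensure a fair comparison. Certain plastics activate vapA at 30°C, which can reduce a difference of a hundredfold or more to just a few fold. Deeper sequencing cannot repair this, because the extra transcripts are really in the cells.

Use glass from the starter onward at both temperatures. Inoculate 25 ml of broth to OD600 0.1 in each loosely capped 250 ml glass flask. Collect cells at equivalent growth phases, verify that the medium has not acidified, and preserve the RNA at once. Before making libraries, confirm by RT-qPCR that vapA differs by roughly two orders of magnitude.

Where disposables are required, first run several flasks from each lot beside glass at 30°C, with the same volume and agitation. Admit only lots whose vapA levels match glass within replicate variation, and log them. Approval of one lot does not extend to the next.

Knowledge of this effect rests on tube cultures from a single laboratory. Its size in flasks or exponential cultures, and its reach to other genes, must be established by such direct comparison.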